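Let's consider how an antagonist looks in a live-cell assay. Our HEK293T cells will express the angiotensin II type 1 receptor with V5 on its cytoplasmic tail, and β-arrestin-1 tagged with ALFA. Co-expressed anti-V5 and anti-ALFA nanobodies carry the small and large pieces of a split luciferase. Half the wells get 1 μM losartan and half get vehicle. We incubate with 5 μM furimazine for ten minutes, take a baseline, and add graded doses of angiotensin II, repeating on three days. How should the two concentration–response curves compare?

Angiotensin II should bring arrestin to the receptor, joining the luciferase fragments, while losartan competes for the receptor. If the curves proved misleading despite good baselines and a normal vehicle response, the cause would have to be something those checks miss.

One candidate is the anti-V5 nanobody binding ALFA, which would put both fragments on arrestin. However, the tags have unrelated sequences and the nanobodies recognise them specifically. Cross-binding would have to divert a substantial share of nanobody to matter, and would then appear as high background and a narrow response window in both groups. It is unlikely and would not mimic competition.

A less visible candidate is timing. If losartan had not left the receptors by the time of reading, the maximum would be depressed and the antagonism would look insurmountable. Losartan dissociates within minutes, though, and HEK293T cells should make little of its slowly dissociating metabolite, so this should affect mainly the earliest readings. The ten-minute incubation is ample for 1 μM losartan to bind.

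The losartan curve should therefore lie to the right of the vehicle curve, roughly parallel, with a similar baseline and maximum. Taking a rough affinity of 10–30 nM, the dose ratio, one plus concentration divided by affinity, is about 30–100. A vehicle EC50 of a few nanomolar would move to a few hundred nanomolar. Angiotensin II doses should extend to at least 10 μM, with both groups read at the same time after the response develops, so that an unfinished curve is not mistaken for a reduced maximum.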